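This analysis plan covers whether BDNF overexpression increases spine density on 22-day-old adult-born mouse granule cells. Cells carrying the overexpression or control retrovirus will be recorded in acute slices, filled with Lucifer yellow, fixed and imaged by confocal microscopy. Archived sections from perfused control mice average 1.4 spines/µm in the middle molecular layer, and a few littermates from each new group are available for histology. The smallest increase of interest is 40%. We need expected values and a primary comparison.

Baseline. We will confirm that the archived cells match the new ones in age, and will sample only the middle molecular layer.

Expected density. Using 1.4 spines/µm directly would probably overestimate our counts. Immature granule cells can show nearly half as many spines again removed from the count after slicing, patching and fixation, even when brightly filled. New spines may retract, though the cause is unsettled. Increases after slicing in unpatched CA1 neurons are no guide to these cells. Our control prediction is therefore 1.4 × 0.56, or about 0.78 spines/µm. Factors of 0.4 to 0.75 give 0.56 to 1.05, and protocol differences could widen that range.

Calibration. The factor has little evidence behind it, so a pilot will replace it with our own mean filled density divided by mean perfused density. The interval after slicing, filling duration and fixation procedure will be standardized throughout.

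Source of any deficit. We will also image labeled, unpatched cells in the recorded slices. A shortfall against perfused littermates will implicate slice preparation or fixation. An additional shortfall in recorded cells will implicate patching or filling.

Primary comparison and power. We will estimate the BDNF-to-control ratio among filled cells, treating the mouse as the independent unit. The ratio in perfused littermates will be calculated separately and checked for agreement, as the drop should be roughly proportional in both groups. Densities will never be pooled across preparations. A 40% increase corresponds to about 0.31 spines/µm in filled cells, against 0.56 in perfused tissue. Sample size will rest on 0.31 and the pilot's between-mouse variation.

Detection. Both groups will be counted blind using the same marker at comparable brightness, because faint labeling independently lowers counts. Low densities in bright cells will direct our attention to tissue preparation.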